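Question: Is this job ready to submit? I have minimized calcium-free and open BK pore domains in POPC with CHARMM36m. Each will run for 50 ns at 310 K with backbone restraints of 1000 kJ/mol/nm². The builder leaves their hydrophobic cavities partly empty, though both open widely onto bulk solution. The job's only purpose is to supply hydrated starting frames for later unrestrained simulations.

Best answer: The initial gaps in solvation may look alarming, but water has a wide route in and 50 ns to take it. Holding a hydrophobic pore at fixed width also invites scrutiny, since it prevents the inward helix movement that dries calcium-free BK. If you judge conduction in that condition, a closed channel can pass for an open one.

That error requires the restraints to be acting when the channel is assessed. Your job only prepares starting frames, and the protein will be free afterwards. Keeping the backbone steady while lipids settle and the cavity fills is exactly what restrained equilibration is for. Your duration and force constant are conventional, so submit it as written.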